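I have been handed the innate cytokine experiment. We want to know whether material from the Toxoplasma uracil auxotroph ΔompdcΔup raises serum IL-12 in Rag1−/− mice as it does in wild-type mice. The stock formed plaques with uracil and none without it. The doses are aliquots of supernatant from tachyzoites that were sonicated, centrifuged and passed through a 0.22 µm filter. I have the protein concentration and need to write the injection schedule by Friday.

Most people would dose by protein, add vehicle controls and compare cytokines between the genotypes. Does anything here call for more?

The pairing of an auxotroph with Rag1−/− mice makes me pause. A live strain that fails to plaque without uracil may still divide on traces of it, without reverting, and can kill a host that lacks T and B cells. For live doses, I would titrate uracil and compare the concentration at which growth begins with that of a tolerated strain such as cps1-1.

But rescue needs an intact, living parasite. These were broken up, and tachyzoites are far too large to pass a 0.22 µm filter. I am injecting soluble extract, so a uracil threshold could not change my plan. The usual design is right.

1. I will check the preparation record and use one batch throughout, keeping thawed aliquots on ice.
2. I will match the genotypes for age and sex, set group sizes from our assay's variability, and randomize mice to extract or vehicle.
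3. I will give every treated mouse the protein dose in our approved protocol, and give controls an equal volume of buffer.
4. I will collect serum at the same interval after injection in all groups. Normal welfare checks and humane endpoints apply, since an extract can still cause inflammation.
5. I will run coded samples in duplicate by ELISA, spreading the groups across plates and diluting any that exceed the standard curve.
6. I will estimate the difference between extract and vehicle within each genotype, then compare those differences and report a confidence interval.

I can write the schedule today, with no need for a replication pilot.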